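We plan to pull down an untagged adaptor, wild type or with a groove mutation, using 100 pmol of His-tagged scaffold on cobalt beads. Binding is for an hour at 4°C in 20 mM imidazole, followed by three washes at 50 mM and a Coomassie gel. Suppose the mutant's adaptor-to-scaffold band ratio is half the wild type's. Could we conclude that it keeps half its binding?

Your yardstick, the scaffold, is in contact with the very thing you're changing. A yardstick that responds puts its own change into the comparison. Immunologists meet this when mutant B cells slow the division of normal cells in the same mouse, so the gap between them exaggerates the mutant's gain.

Your error would run the other way. Imidazole can strip tagged bait, and bound prey can reduce that loss, though why and how often are unknown. If wild type retains twice as much scaffold, your "half" would mean only a quarter as much adaptor recovered, and you would underrate the groove.

Dividing by recovered bait can therefore cancel part of the defect. Add a scaffold-only tube, and scaffold-free tubes for each adaptor at each dose. Unless replicates show that scaffold recovery is independent of adaptor, keep the input at 100 pmol, subtract background and compare mutant with wild-type adaptor directly. Report that as semiquantitative, with recovered scaffold plotted separately.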